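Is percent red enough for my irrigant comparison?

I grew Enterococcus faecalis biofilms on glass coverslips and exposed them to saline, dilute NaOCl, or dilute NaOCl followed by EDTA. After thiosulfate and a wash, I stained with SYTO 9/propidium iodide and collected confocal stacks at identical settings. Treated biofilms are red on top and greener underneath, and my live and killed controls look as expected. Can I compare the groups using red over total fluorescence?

Red signal can come from the material beneath a biofilm as well as from cells. Dentin damaged by NaOCl, especially with EDTA, can stain red while free of bacteria, imitating a killing gradient. Your biofilms grew on glass, however, which has no collagen matrix to erode, so yes, go ahead. Apply the same thresholds throughout, calculate red/(red + green) per stack, average within each coverslip, and compare groups across independent cultures. Your red upper layer can be read as usual: more cells have damaged membranes where exposure to the irrigant was greatest.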